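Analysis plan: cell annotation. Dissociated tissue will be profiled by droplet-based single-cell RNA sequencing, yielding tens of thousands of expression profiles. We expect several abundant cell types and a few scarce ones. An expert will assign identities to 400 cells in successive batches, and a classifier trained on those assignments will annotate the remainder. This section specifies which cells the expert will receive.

Every batch will consist of the ten unlabeled cells with the highest predictive entropy, H = −Σ p log₂ p, summed over predicted class probabilities. The model will be refitted between batches. Doublets will be removed before selection begins, and the expert may discard remaining artifacts one by one. We will not try to avoid them by targeting a moderate level of uncertainty, such as the 75th percentile. In cleaned data, that choice can be expected to underperform even random sampling, whereas taking the most uncertain cells generally outperforms it.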